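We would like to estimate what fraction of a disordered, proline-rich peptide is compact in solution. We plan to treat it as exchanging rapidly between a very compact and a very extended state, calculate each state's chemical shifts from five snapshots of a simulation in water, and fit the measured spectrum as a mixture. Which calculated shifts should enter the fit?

Under fast exchange, an observed shift is a weighted mean, δ = pC + (1 − p)E, where C and E are the state shifts and p is the compact fraction. Hence

p = (δ − E)/(C − E).

An error ε in the numerator changes p by ε/(C − E), so the gap must be large relative to the uncertainty. Each state shift is itself a mean of scattered snapshot values. With equal snapshot counts and standard deviations s₁ and s₂, define

S = |C − E| / √[(s₁² + s₂²)/2].

For equally wide normal distributions, S = 3.29 places the midpoint 1.645 standard deviations from each mean, leaving 5% of each on the wrong side. Require more than this.

Anything that narrows the gap or widens the scatter lowers S. With five snapshots, explicit waters remove most DFT separation, despite bringing amide protons nearer to experiment. Extra scatter from frozen water arrangements is the leading suspect, although a continuum might instead overstate the gap by neglecting hydrogen bonds to water.

It follows that screening should start where S is best, with fast empirical predictors such as UCBShift-X. Evaluate every nucleus, because atom type is unreliable, and expect few to qualify. For additional nuclei, use DFT with only COSMO at a dielectric constant of 78.4.

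The solvent effect varies between laboratories, so first compare identical snapshots with and without waters within 4 Å, at several residues chosen in advance. Omit waters if S consistently declines, retain them where useful separation holds, and change residues if both models fail.

Finally, p depends on the shifts being accurate. Exclude continuum amide protons, which run low. For any candidate that loses separation with waters, fix each peptide snapshot and average independent water arrangements until the means stabilize. Reject it as a likely false positive if its gap shrinks well below the continuum gap, and admit it to the fit if separation recovers.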